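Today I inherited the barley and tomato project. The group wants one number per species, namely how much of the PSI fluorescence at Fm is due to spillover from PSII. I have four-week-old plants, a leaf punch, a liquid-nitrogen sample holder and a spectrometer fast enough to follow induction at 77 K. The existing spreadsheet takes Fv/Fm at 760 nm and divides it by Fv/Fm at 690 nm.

That division works only if everything at 760 nm comes from PSI. I should expect something like 10–20% to come straight from PSII, and the spreadsheet would count it as spillover. Going redder won't rescue me, because PSII's tail declines slowly while the PSI band drops away. The PSI peak isn't the cleanest spot either. I need the whole Fv/Fm spectrum before committing to a channel.

First I'll give all leaves thirty minutes of weak far-red light. State 1 makes the PSII tail easier to see, though it also raises spillover relative to State 2, so I must state the pretreatment.

Then I'll freeze fresh, matched replicates of each species and extract R = Fv/Fm at 690, 730, 740, 750, 760, 770 and 780 nm, saving the Fm spectrum from the same discs. PSII's ratio is around 0.8 and PSI's around 0.2, so the lowest R marks the purest PSI signal. That becomes my channel. I expect 750 nm, which is also my fallback, but few species have been checked.

Even there I'll have a PSII share, γ, to remove. I'll set γ(λ) = (a + bλ)/Fm(λ) and fit R(λ) = γ(λ)·R690 + [1 − γ(λ)]·RI over 730–780 nm by least squares, solving for a, b and pure PSI's ratio, RI. Refitting with a gently curved, declining tail may move γ by a few hundredths. I won't borrow a shouldered template from isolated PSII particles, since that shape suits leaves poorly.

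Does the fit trace the trough? Is RI under every measured R? Does γ stay between zero and R/R690? If so, the spreadsheet formula becomes S = (R/R690 − γ)/(1 − γ).

Beside my estimate I'll list S for γ from 0 to 0.20, plus intrinsic PSI fluorescence, Fm·(1 − R/R690), which needs no γ. My write-up must say that γ is fitted, and that I assume pure PSII at 690 nm, wavelength-independent ratios for each photosystem, and constant intrinsic PSI emission during induction.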